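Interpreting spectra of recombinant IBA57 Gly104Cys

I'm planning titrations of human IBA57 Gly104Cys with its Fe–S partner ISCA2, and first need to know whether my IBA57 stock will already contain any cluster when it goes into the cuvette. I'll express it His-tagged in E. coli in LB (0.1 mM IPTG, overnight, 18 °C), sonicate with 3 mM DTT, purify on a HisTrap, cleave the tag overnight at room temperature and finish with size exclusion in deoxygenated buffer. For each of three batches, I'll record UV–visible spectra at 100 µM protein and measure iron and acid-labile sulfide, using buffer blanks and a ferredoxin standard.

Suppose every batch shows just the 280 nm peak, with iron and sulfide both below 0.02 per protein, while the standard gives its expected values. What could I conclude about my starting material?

Fe–S clusters absorb in the visible region, usually with bands around 320 and 400–460 nm. Using a rough extinction coefficient of 10,000 M⁻¹ cm⁻¹, a fully loaded 100 µM sample would have a visible absorbance near 1 in a 1 cm cuvette, and even 5% occupancy would give about 0.05. A spectrum with only the 280 nm peak therefore argues strongly against appreciable loading.

The chemical assays give an independent and tighter limit. Less than 0.02 iron and sulfide per protein means less than 2 µM of each in your sample. That corresponds to under 1% of molecules carrying a [2Fe–2S] cluster, or under 0.5% carrying a [4Fe–4S] cluster. It also excludes a substantial amount of reduced cluster, which absorbs more weakly. The ferredoxin standard shows that the measurements would have detected a cluster, and three batches show that the outcome is reproducible.

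Could limited iron during expression, or cluster loss during sonication and overnight cleavage, have left a cluster-binding protein empty? That would matter if you were claiming that Gly104Cys cannot bind a cluster. Your question is what the stock contains when it enters the cuvette, and you are measuring that finished material directly. Whether a cluster was never inserted or was lost along the way, the starting state for the titration is the same. Cluster-free protein is also what you would expect, since IBA57 normally shares a bridging [2Fe–2S] cluster with ISCA2.

You can conclude that your IBA57 Gly104Cys stock is apo protein, with less than about 1% cluster occupancy. It is suitable for the ISCA2 titrations as prepared and will contribute no meaningful cluster or cluster absorbance of its own.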